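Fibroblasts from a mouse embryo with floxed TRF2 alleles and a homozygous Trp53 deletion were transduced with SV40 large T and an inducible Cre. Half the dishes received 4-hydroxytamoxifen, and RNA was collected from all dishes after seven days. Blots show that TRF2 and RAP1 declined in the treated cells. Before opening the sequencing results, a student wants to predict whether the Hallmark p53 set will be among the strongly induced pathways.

Begin with how a target transcript accumulates. In a simple steady-state model, its abundance is m = (b + kA)/d, where b is transcription from other regulators, A is active p53, k is the gene's responsiveness, and d is the decay rate constant.

Write A = P × f, where P is total p53 protein and f is the fraction that is activated and unrestrained. Large T lowers f. In mouse fibroblasts retaining the gene, prolonged uncapping can probably raise A enough to induce targets despite that restraint, so large T alone would not justify predicting a flat response.

This embryo, however, lacked both copies of Trp53. Therefore P = 0 and A = 0 in every dish, however intense the damage. With decay unchanged, the fold change reduces to b(treated)/b(control).

The ordinary prediction stands: expect no strong, coordinated induction of p53 targets. Run the usual differential expression and ranked enrichment analyses against untreated dishes. Cdkn1a or other individual members may still move through other stress pathways, and any such change should be read as independent of p53.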